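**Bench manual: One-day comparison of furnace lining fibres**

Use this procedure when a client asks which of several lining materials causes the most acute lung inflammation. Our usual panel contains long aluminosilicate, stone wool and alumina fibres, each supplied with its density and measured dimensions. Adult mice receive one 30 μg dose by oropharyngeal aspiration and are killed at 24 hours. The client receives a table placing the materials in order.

The natural first choice is to sort the materials by lavage granulocytes. However, washing retrieves only free cells from accessible airspaces. Long fibres may trap cells in congested, thickened tissue, so the harshest material can appear gentler than its rivals. Always pair counts with histology.

1. **Allocate separate lavage and histology mice before dosing.** Keep doses and timing identical so that the readouts are comparable. Cover every material, plus vehicle, short-fibre and long-fibre controls. If mice are scarce, consider ligating one lung for sections and washing the other with less fluid.

2. Match or state fibre number, because equal masses can differ severalfold in number. Number equals dose mass divided by mean fibre mass (density × π × diameter² × length / 4).

3. Give whole lungs three 0.8 mL washes of cold saline, logging recovery for later checks. Obtain granulocyte numbers from total cells × granulocyte fraction.

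4. Instil 10% formalin into the unlavaged lungs. Embed all lobes flat, cut each at 4 μm, and stain with haematoxylin and eosin. A single lobe can miss scattered lesions.

5. Code the slides to prevent bias. Use a preset scale for the extent of infiltrates, early granulomas and interstitial thickening, including around vessels and bronchioles.

6. Confirm that the long-fibre control responds in both assays. A response confined to tissue makes the lavage ranking untrustworthy.

7. **Build the table from both readouts.** Give an order where they agree. Enter severe lesions with modest counts as tied or unresolved, showing both, because the count is probably too low. Describe a material as weakly inflammatory only when both are low.

8. Inspect recovery wherever the readouts conflict, although cells can remain trapped despite normal volumes. Leave counts uncorrected, since evidence for this effect is limited and its mechanism is unconfirmed.

9. Tell the client that these acute findings cannot establish long-term safety, which also involves biopersistence and exposure.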